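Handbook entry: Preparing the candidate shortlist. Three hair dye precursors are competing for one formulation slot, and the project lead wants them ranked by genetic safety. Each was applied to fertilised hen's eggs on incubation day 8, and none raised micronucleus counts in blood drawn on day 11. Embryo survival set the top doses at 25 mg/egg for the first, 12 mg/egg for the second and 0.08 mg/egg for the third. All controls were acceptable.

1. Leave the third precursor unranked for now. Strong toxicity below 1 mg/egg can kill embryos before micronuclei appear, so its negative may be false.
2. Repeat its range-finding with one day-9 application, going beyond 0.8 mg/egg if soluble. Older embryos may tolerate two to ten times more, and reusing the old doses wastes that advantage.
3. Test at least three doses up to the new limit, with controls, still sampling on day 11. Avoid daily dosing, which has no demonstrated detection advantage.
4. Rank only afterwards. Evidence for this schedule is limited, so check that any increase is dose-dependent or reproducible.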